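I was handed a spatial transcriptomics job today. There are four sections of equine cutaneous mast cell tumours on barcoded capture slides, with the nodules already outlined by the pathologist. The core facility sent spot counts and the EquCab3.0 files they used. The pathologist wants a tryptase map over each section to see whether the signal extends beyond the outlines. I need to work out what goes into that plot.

Searching for TPSAB1 could mislead me. Horse tryptase appears to be filed under RET in at least one annotation, and slides would inherit that error just as single cells do. I'll rank genes by fold change in spots rich in MS4A2 and FCER1A, then examine the unexpected names, RET first. The protein in the core's reference will decide it. I want close alignment to human tryptase, its catalytic histidine, aspartate and serine, and around 275 residues rather than RET's 1,100. If that holds, I'll map that row as "tryptase (annotated as RET)".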